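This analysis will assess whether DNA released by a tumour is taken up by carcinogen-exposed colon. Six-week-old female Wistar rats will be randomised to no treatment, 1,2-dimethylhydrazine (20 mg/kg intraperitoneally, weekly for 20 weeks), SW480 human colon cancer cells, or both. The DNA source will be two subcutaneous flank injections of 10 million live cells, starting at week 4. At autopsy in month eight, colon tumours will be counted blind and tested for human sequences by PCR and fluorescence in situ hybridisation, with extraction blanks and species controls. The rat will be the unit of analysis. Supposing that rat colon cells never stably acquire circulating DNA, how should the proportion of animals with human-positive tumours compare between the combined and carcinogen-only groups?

The combined group differs from the carcinogen-only group in having received living human cells as well as their DNA. Any human material persisting outside rat cells would therefore add signal to one group only, and extraction blanks would not correct for it.

The most serious possibility is that SW480 cells survive and colonise the colon. To matter, they would have to escape rejection, travel from the flank to the bowel and persist for about seven months. Ordinary Wistar rats are immunocompetent and should destroy human grafts within a few weeks, and weekly dimethylhydrazine is unlikely to provide the profound immunosuppression needed to prevent this. The colon is also an unusual destination for subcutaneous grafts. Any surviving deposit should be recognisable by hybridisation as wholly human nuclei, unlike rat nuclei carrying a human fragment.

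Residual DNA from dead cells is a second asymmetry. However, circulating DNA is cleared within minutes to hours, and engulfed DNA is degraded, so essentially none should remain months after rejection. Handling contamination should affect both groups similarly, provided the tissues are processed together and away from SW480 cultures. A stray PCR positive would also lack confirmation in tissue sections.

Without stable acquisition, the proportion of animals with confirmed human-positive tumours should therefore be the same in both groups, at essentially zero. Both should develop carcinogen-induced tumours of rat origin. Because rejection makes the DNA exposure brief, that result would say little about prolonged exposure to an established tumour.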